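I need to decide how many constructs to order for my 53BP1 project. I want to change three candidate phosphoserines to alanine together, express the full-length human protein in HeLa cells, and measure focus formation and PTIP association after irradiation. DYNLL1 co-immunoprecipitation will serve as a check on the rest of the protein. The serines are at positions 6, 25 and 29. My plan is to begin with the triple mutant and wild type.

I should think about whether these alanines could damage a DYNLL1 site. That problem arises when a substitution falls within the roughly eight residues DYNLL1 holds, even if the anchor survives. Ser-1148 is the case I remember: it sits five residues before the first anchor, and changing it modestly lowers binding. With a site like that, I would want single and combined mutants, compared with the parent before and after verified dephosphorylation.

My serines all lie within the first thirty residues. The two DYNLL1 motifs are more than a thousand residues further along, so no reasonable adjustment of their boundaries would take in my changes. The triple mutant already preserves both binding stretches in full. Whether Ser-1148 acts through its side chain or through some basal phosphate makes no difference, because I am keeping it.

There is nothing to redesign around those motifs. I will order the triple mutant and wild type, check that they express equally, and run the foci and co-immunoprecipitations as planned.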